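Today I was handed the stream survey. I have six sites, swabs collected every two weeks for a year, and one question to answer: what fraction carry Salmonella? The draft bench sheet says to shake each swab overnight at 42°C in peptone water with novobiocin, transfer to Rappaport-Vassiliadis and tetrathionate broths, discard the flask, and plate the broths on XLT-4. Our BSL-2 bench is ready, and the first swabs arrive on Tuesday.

I don't want to discard that flask untested. It can contain living Salmonella even when neither broth yields any, and I would be recording those swabs as negative. Stress from the water might explain this, although that is unproven. Losing something like one positive in seven would noticeably lower my estimate.

So on transfer day I'll also streak each flask straight onto XLT-4. Those plates will go at 37°C, with readings at 24 and 48 hours. I'll purify up to three suspects and check them by PCR. Any confirmed isolate makes its swab positive, and I won't write "not detected" until the flask plate and both broth plates are negative.

I need all three routes from Tuesday to the end, or my own changes will look like a trend. Broth recovery can also sag for a whole season, which my healthy control wouldn't reveal.

The evidence is slim, and my streams may differ. Each month I'll divide flask-only positives by total positives, then see whether including them changes the seasonal pattern.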